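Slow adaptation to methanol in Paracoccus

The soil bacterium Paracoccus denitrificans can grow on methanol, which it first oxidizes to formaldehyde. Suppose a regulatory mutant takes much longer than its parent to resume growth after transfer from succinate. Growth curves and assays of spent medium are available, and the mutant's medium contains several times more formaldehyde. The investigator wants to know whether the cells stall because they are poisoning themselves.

Answering this requires measuring formaldehyde inside the cells, together with survival. Overloaded cells spill formaldehyde, but cells that lose metabolites too readily also release it while their internal pool stays normal. Either kind can lag.

Start both strains near OD600 0.2 so that stalled cultures provide enough biomass. Every two to three hours, plate for colony counts and pellet 5 mL at 16,000 × g, removing all medium. Resuspend in a small, recorded volume of Tris-buffered saline, bead-beat with cooling, and clarify. Incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards.

Internal concentration equals lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume).

An excess over the parent, with falling viability, supports toxicity. A normal pool and steady viability, with high external formaldehyde and formate, suggest carbon loss. These interpretations rest on correlations in a few Methylobacterium mutants, so use the Paracoccus parent as the baseline and verify recovery from spiked lysate.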